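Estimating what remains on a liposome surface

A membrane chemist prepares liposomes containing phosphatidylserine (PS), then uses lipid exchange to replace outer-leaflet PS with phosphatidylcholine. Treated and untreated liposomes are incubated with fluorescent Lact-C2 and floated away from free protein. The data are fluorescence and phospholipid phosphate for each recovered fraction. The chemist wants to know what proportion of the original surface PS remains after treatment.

Begin with what contributes to a reading. Some fluorescence comes from probe bound to PS. Some may come from probe that accompanies the membranes regardless of PS. Write fluorescence per phospholipid as

F = B + kx,

where B is background, x is exposed PS, and k is the response per unit of PS.

Dividing treated by untreated gives (B + kx₁) / (B + kx₀). Because B is added to both terms, identical handling cannot cancel it. It pulls the ratio towards one and hides depletion.

Liposomes without PS have x = 0 and so measure B directly. Subtracting their reading leaves kx, and division then removes k:

**x₁/x₀ = (treated − PS-free) / (untreated − PS-free).**

With treated and PS-free readings expressed as fractions r and b of the untreated reading, this becomes (r − b) / (1 − b). The true fractional loss is therefore the apparent loss divided by (1 − b). A small b hardly matters, whereas a b of two-thirds makes the loss three times what it appears. Yeast secretory vesicles from synthetic medium may reach that level, although the evidence is limited and does not predict the value for liposomes.

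The procedure follows from the algebra.

1. Prepare otherwise comparable PS-free liposomes alongside the other samples, with identical buffer and probe concentration. A background borrowed from other conditions may be wrong.
2. Float all three alike, including 0.1 M NaCl to limit nonspecific binding.
3. Confirm a clean lipid peak and calculate its fluorescence per phospholipid.
4. Apply the formula to each independent preparation and report uncertainty, which increases as the denominator shrinks.
5. Test treated liposomes against both controls. Matching the PS-free sample means no detectable exposed PS. Overlapping controls make the measurement uninformative.

The derivation assumes constant B and a linear response. Liposomes of known PS content let you check linearity.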